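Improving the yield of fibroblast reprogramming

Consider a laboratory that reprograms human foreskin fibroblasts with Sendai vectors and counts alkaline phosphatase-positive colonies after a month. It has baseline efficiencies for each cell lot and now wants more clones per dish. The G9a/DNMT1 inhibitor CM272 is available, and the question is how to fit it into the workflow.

An enhancer must be chosen together with the delivery system. CM272 roughly triples lentiviral yields without raising transgene expression, and it helps episomal reprogramming similarly. Yet adding it after Sendai transduction can prevent colony formation altogether.

The likely explanation is that CM272 activates type I interferon response genes in fibroblasts. Sendai supplies reprogramming factors only while its RNA keeps replicating, and an antiviral state threatens that supply. The drug helps the factors bind chromatin but cannot replace them. Seeding additional dishes is therefore unlikely to recover anything.

The laboratory has three sound options. It can retain Sendai and omit the drug. It can transfect episomal plasmids and treat afterward. If integration is acceptable, it can use inducible lentivirus and treat immediately before doxycycline. In either drug protocol, the starting exposure is 200 nM for 48 hours.

Evidence for the incompatibility is limited, and the role of interferon is inferred. A small Sendai pilot with drug and vehicle arms can check it locally. Pretreatment followed by washout is untested and should not be presumed safe.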